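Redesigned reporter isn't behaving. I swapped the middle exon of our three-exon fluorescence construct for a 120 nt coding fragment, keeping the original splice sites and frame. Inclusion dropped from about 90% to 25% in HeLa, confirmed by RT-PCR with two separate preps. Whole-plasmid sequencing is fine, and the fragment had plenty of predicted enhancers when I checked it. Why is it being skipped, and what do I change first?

Most likely the new fragment has a worse balance of enhancers and silencers than the old exon, and the splice sites are too weak to compensate. Almost any sequence contains predicted enhancers, and a few silencers, such as hnRNP A1 sites or G runs, can override them.

Before redesigning, check the exon's ends. The last three exonic bases are part of the donor and the first contributes to the acceptor, so you can keep the intronic sequences and still weaken both. Compare the old and new junctions in MaxEntScan. If a score dropped, restore the original terminal bases first. The less likely cause is a hairpin hiding a splice site, which you can look for by folding the exon with about 50 nt of each flank and disrupt with synonymous changes.

If the junctions are unchanged, I'd first recode the fragment synonymously. Use a quantitative score such as ESRseq or HEXplorer to compare it with the original exon and improve the most negative stretches. Order three or four versions, checking each with SpliceAI in the full construct for new cryptic sites. In parallel, make one with the donor moved towards consensus, strengthening the polypyrimidine tract too if it is poor. That is often the quickest rescue, but if the reporter is meant to detect splicing regulation, very strong sites can leave it unresponsive.

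Test them together in HeLa by RT-PCR, with the 90% and 25% constructs alongside. Rescue by recoding implicates the exon's internal sequence, whereas stronger splice sites can compensate for any of these causes. If neither works, replace each 40 nt third in turn with sequence from the original exon. Rescue by one particular block suggests a local silencer, or an enhancer that you have restored.

If the fragment's sequence has to stay exactly as it is, rely on the intronic changes, or add 15 to 30 nt of the original exon at each end, keeping the frame.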